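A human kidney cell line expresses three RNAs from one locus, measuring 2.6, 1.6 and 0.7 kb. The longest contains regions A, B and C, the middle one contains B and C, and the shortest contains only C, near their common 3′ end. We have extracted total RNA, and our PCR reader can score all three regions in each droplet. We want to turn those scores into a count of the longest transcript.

A droplet reports which templates entered it. When those templates are cDNAs, A, B and C travel together reliably only if they were copied into one strand.

Suppose there are n long RNAs, each with probability p of yielding a continuous copy. Only np appear as ABC, while incomplete copies can resemble BC or C transcripts. Hexamers and pooled primers lower p by starting copies internally. No droplet statistics can restore that lost connection, so priming comes first.

1. To raise p, reverse transcribe about 500 ng of DNase-treated RNA in a tube with SuperScript IV and one gene-specific primer just downstream of C. This can preserve linkage over nearly 3 kb.
2. Breakage also lowers p, so use gently extracted RNA with an integrity number above 9.
3. Separate molecules can share a droplet, so dilute until fewer than 20% of droplets show any target. Partition the multiplex reaction, seal and cycle.
4. With λ complete cDNAs per droplet, the Poisson probability of receiving none is exp(−λ). The ABC-positive fraction is therefore f ≈ 1 − exp(−λ), giving **λ ≈ −ln(1 − f)**. Divide by droplet volume and correct for dilution. A complete share that falls on further dilution suggests chance sharing.
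5. This estimates np, and the absolute value of p has not been established. Test full-length DNA, then compare a synthetic RNA's corrected intact fraction with electrophoresis. Finally, knock down the long forms and check that C-only counts hold steady.

Copying inside droplets can also miss regions, so both workflows may understate integrity. Laboratories obtain different results for unexplained reasons, which makes the known RNA control necessary for either. For purified synthetic RNA assayed at only two regions, one-step with Poisson-corrected linkage can approach electrophoresis at about 9 kb, where hexamer or oligo(dT) cDNA can lose much of its linkage.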